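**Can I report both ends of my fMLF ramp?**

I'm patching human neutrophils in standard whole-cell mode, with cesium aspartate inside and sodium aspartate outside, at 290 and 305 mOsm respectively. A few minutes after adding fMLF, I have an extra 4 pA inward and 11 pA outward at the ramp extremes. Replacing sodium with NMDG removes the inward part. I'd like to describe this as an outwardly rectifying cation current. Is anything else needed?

**Best answer:** Yes, repeat it with 100 µM NPPB present from the start. Your NMDG result identifies only the inward charge carrier. The outward part could include bath anions entering the cell.

Breaking into a neutrophil gradually activates its volume-regulated anion channels, and your extra 15 mOsm won't stop that. Even bulky gluconate gets through them, so don't count on aspartate being excluded. That slow growth could easily pass for an fMLF response.

I'd use gluconate on both sides, with pipette ionic strength around 150 mM, plus 100 µM free external Zn²⁺ for proton current. Allow for gluconate binding zinc and calcium. Make sure NPPB spares your response, ideally using amphotericin perforated patch. Since your agonist acts from outside, you could do the whole experiment that way and essentially avoid the anion current, though the oxidase may activate by itself.

There are few data on how much contamination to expect. Late in a pilot recording, wash in chloride with matched free divalents and correct the junction potential. If the outward limb grows, you still have unblocked anion channels.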